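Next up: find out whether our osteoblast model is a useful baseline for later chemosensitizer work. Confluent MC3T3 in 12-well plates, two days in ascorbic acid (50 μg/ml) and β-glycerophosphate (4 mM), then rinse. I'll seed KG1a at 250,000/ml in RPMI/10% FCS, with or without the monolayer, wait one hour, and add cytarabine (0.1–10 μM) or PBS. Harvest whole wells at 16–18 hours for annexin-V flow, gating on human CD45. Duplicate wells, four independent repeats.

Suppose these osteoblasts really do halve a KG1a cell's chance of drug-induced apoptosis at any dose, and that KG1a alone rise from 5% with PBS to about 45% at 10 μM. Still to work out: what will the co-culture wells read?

The starting point is to separate background death from drug-induced death. KG1a alone rise from 5% to 45%, so cytarabine contributes 40 percentage points. Halving that contribution leaves 20 points on top of the background, provided the osteoblasts do not appreciably change spontaneous apoptosis.

One possible complication is that cytarabine also reaches the monolayer and could damage the cells providing protection. However, it kills mainly during DNA synthesis, and confluent MC3T3 that have begun differentiating are largely out of cycle. A substantial share of the layer would have to fail early in the 16–18 hour exposure to erode protection, which is unlikely. The few osteoblasts that do die are mouse cells and fall outside the human CD45 gate. Inspecting a monolayer treated with 10 μM would be sufficient confirmation.

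A second possibility is that the harvested KG1a are unrepresentative, because protected cells adhere to the layer while dying cells float or are engulfed. Collecting whole wells recovers both the attached and floating populations. Engulfment would have to remove about a quarter of the apoptotic cells to lower a 25% reading to 20%, which is a lot for non-professional phagocytes facing suspension cells that mostly die late in the incubation. CD45 staining can dim during apoptosis, but a gate that includes dim and shrunken cells will retain them in both conditions.

The co-culture wells should therefore read about 5% annexin-V positive with PBS and about 25% at 10 μM, against 45% without osteoblasts. At each lower dose, the reading should lie halfway between 5% and the corresponding KG1a-only value, so 15% alone would become about 10%. Separation will be clearest at the upper doses, and the roughly 20-point gap at 10 μM provides a useful baseline for testing whether a chemosensitizer reverses protection.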